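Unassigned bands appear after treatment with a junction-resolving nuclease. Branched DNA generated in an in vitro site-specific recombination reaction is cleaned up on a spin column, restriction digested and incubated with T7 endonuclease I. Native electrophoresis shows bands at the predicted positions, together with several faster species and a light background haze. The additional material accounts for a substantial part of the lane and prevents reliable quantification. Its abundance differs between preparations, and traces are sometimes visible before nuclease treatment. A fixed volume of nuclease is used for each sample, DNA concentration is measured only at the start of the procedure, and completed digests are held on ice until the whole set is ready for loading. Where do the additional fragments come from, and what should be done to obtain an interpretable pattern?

The likeliest source is overdigestion by T7 endonuclease I. Resolution leaves nicked duplexes, which the enzyme cuts again to release individual arms, while slower nonspecific cleavage produces haze. Variable column recovery changes the enzyme to DNA ratio between preparations, and ice does not reliably stop the reaction.

The traces present beforehand need another source, probably recombinase cleavage products or junctions broken during handling. Restriction star activity or contaminating nuclease is less likely.

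To distinguish these, run samples from before cleanup, after cleanup and after restriction, alongside a no-recombinase control with and without T7 endonuclease I. Add a time course of 2, 5, 10 and 20 minutes. Arm-sized bands that grow at the expense of the predicted products indicate secondary cleavage, while bands appearing earlier identify the step responsible.

Measure DNA by fluorescence just before nuclease treatment and use equal amounts. Titrate from about 0.03 to 1 unit per 100 ng, choosing a dose that leaves some junction uncut. Stop each tube on schedule with 20 mM EDTA and 0.2% SDS, followed by proteinase K. Deproteinize before the column too, elute at room temperature, and keep the restriction digest short, without heat inactivation.

Quantify against a matched mock digest. If extra bands remain substantial, gel-purify the junction first or switch to the more selective RuvC, provided the junction can reach its preferred cleavage sequence.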